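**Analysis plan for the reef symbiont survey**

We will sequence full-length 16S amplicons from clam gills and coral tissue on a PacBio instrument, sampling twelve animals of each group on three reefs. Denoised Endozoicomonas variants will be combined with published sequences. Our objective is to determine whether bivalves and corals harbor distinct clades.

The usual first move would be to place every variant in one tree. However, accurate long reads still represent single gene copies, and divergent copies from one Endozoicomonas genome can masquerade as separate symbionts.

We will therefore align variants and references of at least 1,400 bases against individual copies from complete genomes. Recurring blocks of within-strain differences will define copy types. Every variant and reference will be typed or set aside as ambiguous. The dominant reference type will be realigned with outgroups, and other abundant types will be treated separately. We will allow for about a third falling outside the main set and record losses by host.

Because inference methods can still differ on roughly two-thirds of splits, conclusions will rest on the strict consensus of Bayesian, parsimony, and maximum-likelihood trees. We will favor clades recurring across animals and reefs, and restrict claims to broad host groups.

Since the effect of mixing types is poorly quantified, we will also inspect an unfiltered tree annotated with type and host.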